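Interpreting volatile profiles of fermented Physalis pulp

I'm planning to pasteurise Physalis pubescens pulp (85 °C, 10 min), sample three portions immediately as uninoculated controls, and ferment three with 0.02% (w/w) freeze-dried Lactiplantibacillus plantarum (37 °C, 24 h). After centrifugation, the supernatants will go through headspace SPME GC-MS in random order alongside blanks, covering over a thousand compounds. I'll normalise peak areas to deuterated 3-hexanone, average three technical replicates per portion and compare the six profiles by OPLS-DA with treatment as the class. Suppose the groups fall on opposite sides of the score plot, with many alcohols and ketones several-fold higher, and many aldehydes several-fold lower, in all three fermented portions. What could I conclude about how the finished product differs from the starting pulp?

The obvious reading is that the product's volatile profile has shifted from aldehydes towards alcohols and ketones. Could the model have manufactured that? With six samples and over a thousand variables, OPLS-DA can separate even noise, so the score plot adds little. However, it cannot create several-fold differences in the normalised peak areas themselves. Yours recur in all three portions, follow chemical classes and come from randomised runs. They also make biochemical sense, since lactic acid bacteria reduce aldehydes to alcohols.

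The reading therefore holds, and is best reported as fold changes with their spread: the finished product's headspace is richer in many alcohols and ketones, and poorer in many aldehydes, than the starting pulp's.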